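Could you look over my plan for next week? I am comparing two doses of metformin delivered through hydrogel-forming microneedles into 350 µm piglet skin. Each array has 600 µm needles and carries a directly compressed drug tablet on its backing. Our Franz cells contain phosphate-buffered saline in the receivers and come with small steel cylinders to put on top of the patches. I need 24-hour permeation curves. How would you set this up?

The usual approach is to stand a weight on the patch, and its weakness appears when the drug is poured in as a liquid. The weight must then be permeable, and a loose basket can allow the needles to come out before skin water has swollen them, leaving some cells with no delivery. For those experiments I would clamp a stiff open grid above a thin spacer before filling the donor.

Your drug is in a tablet, so the cylinder can bear directly on a solid stack. Use the cylinders you have.

Support the skin on dental wax and press each array in for 30 seconds. Centre the tablet on the backing, set the cylinder on it, mount the cell and seal the donor. Use the same load for both doses, and confirm from solubility that the buffer will maintain sink conditions at the higher one. Sample early and then at intervals up to 24 hours, replacing the volume withdrawn. Include controls without needles, and make the routine check for swelling and insertion when you dismantle.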